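A hasty reader of a whole-cell assay would conclude that the protein DLC1 does nothing to Rho, a signaling switch, in blood vessel cells. Yet it can block Rho activation at the cell's underside. Activity elsewhere swamps the change. Totals can make something strong and local look negligible.

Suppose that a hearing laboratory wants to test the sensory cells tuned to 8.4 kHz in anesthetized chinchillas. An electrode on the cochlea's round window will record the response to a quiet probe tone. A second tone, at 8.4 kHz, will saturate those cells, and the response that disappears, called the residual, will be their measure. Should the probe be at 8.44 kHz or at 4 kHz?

Like the cell extract, the electrode merges different locations. Here they can even oppose each other. A tone travels along the cochlea as a wave, and near its peak, neighboring cells respond out of step. Closely matched tones isolate just those cells, so vigorous tissue yields a faint residual.

A microscopist can image one membrane, but this laboratory must use sound to obtain currents that add. It should choose 4 kHz, starting at 30 dB SPL with the second tone at 55. With that probe, an adjacent second tone would leave a residual about 18 dB below the full response. The 8.4-kHz tone leaves one only about 8 dB down, and it comes from the cells tuned to 8.4 kHz, as wanted.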